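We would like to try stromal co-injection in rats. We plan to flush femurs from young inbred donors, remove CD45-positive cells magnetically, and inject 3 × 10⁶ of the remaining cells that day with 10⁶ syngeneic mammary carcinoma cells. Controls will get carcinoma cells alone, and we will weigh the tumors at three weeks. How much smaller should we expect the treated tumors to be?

I can't give you a percentage, partly because you are sampling just one point, high on an unmapped dose curve. Biological responses sometimes peak and then fall, so a heavy dose does not necessarily show the most that a treatment can do.

You have three stromal cells for each carcinoma cell. I suspect that you could see little or no difference, and conclude that rat stroma is inactive without having tried an amount that works.

My grounds come from mouse melanoma, where fresh marrow stroma can suppress growth distinctly at one cell per ten tumor cells, marginally at one to one, and not measurably at two to one. That is unexplained, results vary among labs, and rats may differ, so titrate afresh. Keep 10⁶ carcinoma cells throughout, and compare stromal ratios of 0, 0.03, 0.1, 1 and your planned 3, with roughly twelve animals each. Center the analysis on 0.1. If the pattern carries over, that group should have lighter tumors than either the controls or your original mixture. Confirm the best dose in a separate experiment.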